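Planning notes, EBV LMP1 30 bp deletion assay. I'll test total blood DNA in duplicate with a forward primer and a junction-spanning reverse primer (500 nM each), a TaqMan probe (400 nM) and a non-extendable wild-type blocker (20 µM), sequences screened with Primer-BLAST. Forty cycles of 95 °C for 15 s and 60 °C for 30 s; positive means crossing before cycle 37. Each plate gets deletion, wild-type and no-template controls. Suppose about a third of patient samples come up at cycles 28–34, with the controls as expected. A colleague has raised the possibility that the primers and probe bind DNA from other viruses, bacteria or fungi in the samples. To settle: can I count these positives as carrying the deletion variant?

For another organism to give a signal, its DNA would need sites for both primers, facing each other a short distance apart, with a probe site between them. All three would have to bind at 60 °C. Stray binding by one primer, or even an unrelated product made by both, gives essentially no TaqMan fluorescence because the probe is not cleaved.

Nothing here makes that triple match plausible. LMP1 has no close counterpart in other human viruses, bacteria or fungi, and the Primer-BLAST screen checks for unintended primer pairings. Blood DNA is also overwhelmingly human, with very little microbial material. Mismatched priming on such a scarce template would be very unlikely to cross at cycles 28–34 in a third of patients. The colleague's suggestion does not warrant extra testing.

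The closest competing template is wild-type EBV, and the design already handles it. The reverse primer matches fully only across the deletion junction, the blocker is in 40-fold excess over that primer, and the wild-type control stays negative. The clean no-template controls argue against reagent contamination. The signals also fall at least three cycles inside the cutoff, and the frequency is reasonable for a common variant of a very common virus.

Yes, I can count these samples as carrying the LMP1 30 bp deletion variant. I will record those with agreeing duplicates as "deletion detected".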